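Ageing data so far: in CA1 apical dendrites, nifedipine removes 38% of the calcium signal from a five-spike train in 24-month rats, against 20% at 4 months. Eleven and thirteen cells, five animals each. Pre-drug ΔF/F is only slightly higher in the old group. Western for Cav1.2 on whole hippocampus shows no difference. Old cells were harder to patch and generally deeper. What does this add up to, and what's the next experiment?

It most likely adds up to a larger L-type contribution with age, a familiar feature of ageing CA1. The Western doesn't contradict that, because whole hippocampus dilutes any CA1 change, and total Cav1.2 says nothing about surface expression, phosphorylation or Cav1.3. However, if L-type entry had simply been added to everything else, the total should be about 30% higher. Your small increase suggests that other sources have fallen, or that buffering or dye saturation is compressing the signal.

The main alternative is that the harder, deeper recordings run down faster, which would look like extra block. First, plot percentage block against depth, access resistance and time since break-in within each age group. Compare absolute nifedipine-sensitive signals too, and analyse by animal or with a mixed model, since your n is five per group.

Next I'd run interleaved vehicle and 10 µM nifedipine recordings at both ages, blind to treatment and matched for depth and dendritic distance. Load for 20 to 30 minutes, use Fluo-5F with Alexa 594, and measure green over red, since higher resting calcium or background can depress ΔF/F. Record single spikes as well as trains, and finish with a long train to check that the dye has headroom. Keep the nifedipine fresh and out of the light. An NMDG recovery step should give you more healthy, shallower old cells, but use it at both ages.

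If the difference survives, repeat with ryanodine receptors blocked by about 20 µM ryanodine, because store release amplifies L-type signals in aged CA1. Loss of the age gap would point to that amplification, whereas persistence would favour greater entry through the channels, provided nifedipine leaves the dendritic spikes unchanged. Calcium blockers can shrink those spikes, or widen them by reducing calcium-activated potassium current, which alters entry through other channels. This varies between preparations and may not apply in CA1, so check with dendritic patching or voltage imaging at your imaging site at both ages, especially if the gap appears only in trains. Until then, report your percentages as nifedipine-sensitive fractions.

I'd return to protein only if greater entry looks likely, using surface biotinylation of microdissected CA1 for Cav1.2 and Cav1.3. Cell-attached recordings are harder, but are the better choice if you need direct evidence of increased channel activity.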